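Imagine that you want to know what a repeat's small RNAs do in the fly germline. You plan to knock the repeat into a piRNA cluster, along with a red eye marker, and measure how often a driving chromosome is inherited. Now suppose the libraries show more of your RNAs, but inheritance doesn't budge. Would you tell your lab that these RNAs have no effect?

You could be dismissing RNAs that work. Responder repeats in cluster 38C1 weaken SD-Mad drive, yet with 3xP3-DsRed beside them that effect disappears, while sequencing still shows overexpression. And don't lean on a Kipferl mutant for support until replicated libraries show that it raises those small RNAs in testes of the genotype you're scoring. Whatever your cluster, begin by building the marker between loxP sites. Cross in Cre, check by PCR that you've lost the marker and kept the repeat, and count offspring from both versions. Then give your lab meeting.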